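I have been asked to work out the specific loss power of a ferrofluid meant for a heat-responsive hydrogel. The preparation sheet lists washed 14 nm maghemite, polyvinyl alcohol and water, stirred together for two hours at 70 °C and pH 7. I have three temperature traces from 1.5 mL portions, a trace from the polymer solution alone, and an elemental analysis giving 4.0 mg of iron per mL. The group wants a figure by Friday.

I should divide the heating power by the assayed iron, in the ordinary way. The two hours at 70 °C did make me reread the ingredients, because a similar step in concentrated citric acid can turn about half the iron into complexes and ultrasmall fragments. Elemental analysis counts those even though they give almost no heat, and I would then need the fluid's spontaneous magnetic moment to find the mass that does the heating.

This flask held only washed oxide, polyvinyl alcohol and neutral water. Nothing in it would etch the cores appreciably, and warmth alone is no reason to book a magnetometer.

I will take the initial slope of each trace, subtract the slope of the polymer blank and allow for heat loss. Multiplying by the sample's heat capacity gives the power, P. Each portion contains 1.5 mL × 4.0 mg/mL = 6.0 mg of iron, so the answer is P/0.0060 g. Friday's report will give the mean and spread in watts per gram of iron, along with the coil's frequency and field amplitude.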